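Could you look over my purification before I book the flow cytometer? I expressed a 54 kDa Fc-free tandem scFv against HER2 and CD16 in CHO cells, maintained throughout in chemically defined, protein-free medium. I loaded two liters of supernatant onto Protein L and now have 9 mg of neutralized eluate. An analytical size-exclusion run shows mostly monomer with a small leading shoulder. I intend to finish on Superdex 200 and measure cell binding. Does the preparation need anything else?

Your two columns should be enough. The thing I checked was your starting material. With bovine plasma or serum, Protein L eluates can carry bovine IgG, albumin–product complexes and kappa chains that travel with the monomer. In those cases, passing the fragment through Protein G is useful for trapping the IgG. Your cells grew in protein-free medium, so there is no source of those bovine proteins, and the extra column would only cost time and product.

I would proceed as follows.

1. Equilibrate Superdex 200 in PBS, pH 7.2. Concentrate the eluate gently to a suitable loading volume and spin out any precipitate.
2. Collect narrow fractions to separate aggregates, dimer and monomer. Your leading shoulder is probably product dimer.
3. Check the fractions on reducing and nonreducing gels for intact product, clipped forms and host-cell proteins.
4. Pool the clean monomer fractions without the shoulder, because dimers can inflate apparent affinity.
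5. Measure the concentration and run your binding titration with the usual antigen-negative cells.

Go ahead and book the cytometer.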